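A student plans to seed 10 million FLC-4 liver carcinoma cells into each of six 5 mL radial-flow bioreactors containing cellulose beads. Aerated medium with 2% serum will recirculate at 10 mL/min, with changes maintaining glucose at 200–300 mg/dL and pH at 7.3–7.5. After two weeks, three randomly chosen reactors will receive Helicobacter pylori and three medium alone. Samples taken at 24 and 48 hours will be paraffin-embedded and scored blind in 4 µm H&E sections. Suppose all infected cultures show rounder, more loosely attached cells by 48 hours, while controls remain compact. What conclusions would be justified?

A cell near the reactor outlet receives medium that has already passed other cells, so it might round up from deprivation and make sampling position look like a treatment effect. However, 10 mL/min through 5 mL means that the medium crosses in about 30 seconds or less. Glucose and waste barely change in that time, and their longer-term drift is limited by medium changes. Oxygen has less margin, but aerated medium delivers roughly 2 µmol/min, against a rough demand of 0.2–0.6 µmol/min even if the population reaches 100 million. Cells deep inside thick aggregates may still be short of oxygen, but that applies to both groups. Position would explain the result only if infected reactors were consistently sampled from worse locations, and nothing suggests that.

After inoculation, the same cell encounters bacteria and their products while flow, serum, glucose and bulk pH remain comparable to those in controls. General medium exhaustion is therefore unlikely. Local ammonia or secreted bacterial proteins could affect it, but those are consequences of the exposure being tested.

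At sampling, the cell is lifted out, fixed, dehydrated and embedded. Prompt fixation preserves its shape, although processing can shrink tissue and open gaps beside beads. Controls undergo the same steps and remain compact, so processing alone is a poor explanation. If infected aggregates separate more readily during handling, that itself suggests weakened cohesion.

The student would be justified in concluding that H. pylori exposure causes FLC-4 cells to become rounder and more loosely associated by 48 hours in this three-dimensional culture, consistently across three reactors per group. H&E morphology alone does not establish whether this reflects junction disruption or early cell death, whether bacterial contact is required, or whether normal liver would respond similarly.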